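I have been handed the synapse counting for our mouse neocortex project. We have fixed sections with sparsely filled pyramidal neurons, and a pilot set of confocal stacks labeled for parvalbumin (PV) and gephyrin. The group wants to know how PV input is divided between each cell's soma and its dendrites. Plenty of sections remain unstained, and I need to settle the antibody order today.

My rule must find synapses equally well in both places. Requiring gephyrin won't: I should expect to lose a fifth to a third of somatic PV synapses but only a tenth of dendritic ones, lowering my ratio by roughly 10–25%.

So I'll order GABA-A receptor α1 and VGAT antibodies. Touch alone admits bystanders, so I'll count a touching PV bouton when it contains VGAT and lies within 0.15 µm, edge to edge in 3D, of an α1 puncta on the filled cell's surface. Missing gephyrin will never disqualify it. I'll set thresholds against background and vary them.

Could α1 miss synapses too? Its completeness is unestablished, and those gephyrin estimates rest on few animals. I need a subset identified without my postsynaptic marker, ideally by electron microscopy, to give separate detection rates for soma and dendrites. Shifting the receptor channel will estimate chance matches. For each compartment, I'll subtract those and divide by its detection rate.

I'll report total and confirmed contacts per cell and compartment. If they tell different stories, I'll suspect marker coverage.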